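When an instrument reports more signal, must there be more of your target? Watch a running mouse's brain through its skull, and a calcium indicator brightens. But so can a protein that ignores calcium, possibly because narrowing vessels leave less blood to absorb the light. Part of your apparent neural activity may be circulation.

Or boil bacterial spores and measure their dipicolinic acid by ultraviolet absorbance. A mutant with almost none can read normal, because something unidentified absorbs there too. You need a more selective assay. Both measurements credit the target with another substance's optical effects.

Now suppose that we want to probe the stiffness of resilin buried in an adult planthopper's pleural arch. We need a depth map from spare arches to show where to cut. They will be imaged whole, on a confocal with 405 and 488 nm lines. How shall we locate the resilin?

You might follow its blue glow, but that channel is shared as well. Resilin is our calcium or dipicolinic acid, and the intruder is chitinous cuticle, which fluoresces blue at 405 nm. We could mistake cuticle for resilin and cut at the wrong depth.

Autofluorescence won't separate them adequately, so, as with the spores, get a more selective signal. The one known to work here is Acridine Orange, at 0.01 mg/ml overnight in PBS with 1% Triton X-100. Clear the arches, and map resilin at 488 nm, collecting 520–580 nm. Use 405 nm, collecting 410–465 nm, for the cuticle.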